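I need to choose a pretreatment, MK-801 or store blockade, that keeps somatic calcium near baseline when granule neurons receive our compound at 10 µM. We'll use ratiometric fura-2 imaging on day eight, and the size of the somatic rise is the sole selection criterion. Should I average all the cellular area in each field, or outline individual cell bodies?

Uneven dye loading would be most people's concern, but the ratio largely takes care of that.

I notice that outlining puts both treatments behind the same restricted readout, so they could agree and still overlook something. Store blockade can flatten a somatic response, and MK-801 leave it alone, while NMDA receptors let in substantial calcium, probably through neurites. To list the neuron's calcium sources, I'd need neurite and whole-field data, a concentration series and direct uptake.

That mistake, though, requires a claim reaching beyond the soma, and I'm choosing purely on the somatic rise. Influx elsewhere may well continue. If it raises calcium in the cell body, I'll measure the result, and if it doesn't, it can't change my choice.

I'll outline cell bodies, compare each pretreatment with its matched control, and pick whichever holds them closest to baseline.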